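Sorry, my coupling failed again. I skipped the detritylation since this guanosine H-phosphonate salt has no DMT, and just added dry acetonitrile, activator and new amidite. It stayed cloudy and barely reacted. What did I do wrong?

Most likely your H-phosphonate never dissolved. Skipping the detritylation was logical, but its acid and pyridine treatment can also make a triethylammonium salt dissolve in acetonitrile, and the co-evaporations afterwards remove water. Guanosine salts tend to be both poorly soluble in acetonitrile and damp, so water is the second suspect.

Try again on about 25 mg, provided your protecting groups tolerate brief acid. Suspend it in dichloromethane (12 mL per mmol), then add an equal volume of 6% dichloroacetic acid in dichloromethane and 10 equivalents of water. Stir for just 10 minutes to limit depurination, then add about 18 equivalents of pyridine. Evaporate without washing, co-evaporate three times from dry acetonitrile, and take it up in a small volume of the same solvent. Once it's clear, add 2 equivalents of amidite under argon (1.3 to 1.5 is enough at full scale). The leftover pyridinium dichloroacetate should be all the activator you need.

If it stays cloudy, hold back the amidite and try adding dry pyridine or amine-free DMF until it clears. Leave out powdered sieves so you can see what's happening. Should that fail, exchange to the more soluble tetrabutylammonium salt.

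Take a phosphorus NMR after 15 minutes, before oxidizing. Signals near 140 ppm mean it has coupled. Mostly unchanged amidite near 149 ppm in a clear solution means it needs more activator or time, while large peaks around 8 and 14 ppm with little product mean water, so dry the salt by co-evaporating from pyridine.

If the failed mixture is still dry and unquenched, you may be able to rescue it by adding DMF until clear, followed by fresh amidite.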